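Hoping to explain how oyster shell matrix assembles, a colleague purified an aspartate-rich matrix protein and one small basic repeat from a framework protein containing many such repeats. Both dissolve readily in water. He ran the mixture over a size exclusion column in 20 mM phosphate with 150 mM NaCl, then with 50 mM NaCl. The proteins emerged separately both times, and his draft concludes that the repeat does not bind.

The conclusion is premature, because neither run was low enough in salt. A single repeat lacks its parent's avidity, and screened charges may not hold through dilution on a column. Such binding can persist at 5 mM NaCl yet largely fail at 10 mM. His phosphate alone supplies over 40 mM ionic strength near pH 7.2.

He should dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and run the column in it. After five minutes on ice with a twofold molar excess of repeat, he should inject only if nothing precipitates. The evidence to seek is co-elution on SDS-PAGE, compared with each protein alone. Losing unbound repeat to the resin is a fair price, though no proof of binding. A high-salt wash recovers it, after which the column needs thorough re-equilibration.

These concentrations are not broadly validated, so he should also try 10, 20 and 50 mM NaCl in HEPES. Since low salt favors stray associations, he should confirm by native mass spectrometry near 5 mM ammonium acetate. Relevance to growing shell would remain untested.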